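Dear colleague,

A mouse testis examined a week after an induced gene deletion can be puzzling, because most surviving target cells still carry the protein. The sperm precursors that lost it have died, and probably haven't been replaced. A few days earlier, you would have found an efficient knockout.

Immunologists meet something similar in sooty mangabeys, whose blood cells answer inactivated virus with a short pulse of interferon. Trap the protein inside the cells at two hours and you can stain it. Wait much longer and it has escaped, making the animal look unresponsive. In each case, the hour of observation decides the finding, which brings me to your plan.

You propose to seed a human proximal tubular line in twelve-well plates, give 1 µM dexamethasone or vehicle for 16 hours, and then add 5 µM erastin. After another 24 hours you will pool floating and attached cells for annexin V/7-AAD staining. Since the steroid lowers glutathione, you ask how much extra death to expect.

You too would arrive once, after slower events have had time to cover the first. Your extra deaths correspond to the deficient precursors and the interferon pulse: they are real, but stand out only for a while. As control deaths mount the difference is lost, and you might decide that the steroid never sensitizes.

Neither example could tell you what comes next, for here the curves cross. Expect more death with dexamethasone at 16 hours, but less at 24. Acting through its receptor, the steroid also raises ferritin, and the accompanying drop in labile iron probably outweighs the missing glutathione. Merely moving your harvest forward would therefore sacrifice the other half of the result.

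Please harvest at 12, 16, 20 and 24 hours, with identical pretreatment. Within each replicate, divide the double-negative fraction with steroid by that with vehicle, and see whether it moves from below one to above. In both phases, measure ferritin heavy chain and labile iron beside glutathione. For iron, use 1 µM FerroOrange for 30 minutes in serum-free medium, and read at once without washing.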